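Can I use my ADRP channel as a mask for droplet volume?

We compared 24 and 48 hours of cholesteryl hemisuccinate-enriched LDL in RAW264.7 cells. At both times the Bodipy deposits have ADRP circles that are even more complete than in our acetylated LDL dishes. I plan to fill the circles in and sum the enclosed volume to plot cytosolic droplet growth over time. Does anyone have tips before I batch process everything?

Hold off, because complete circles don't prove these are droplets. With that particle, ADRP can wrap lipid that other evidence identifies as endolysosomal, so your mask might mostly track trapped material.

Repeat both time points with LAMP-2 added, and profile the circled deposits one confocal slice at a time. Exclude any whose Bodipy signal lies between LAMP-2 peaks, and report these double positives separately, along with unclear cases. Calibrate so your acetylated LDL droplets show no LAMP-2 ring. Not every lab sees the same thing, so check yours. Without that stain, call them "ADRP-decorated neutral lipid structures."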